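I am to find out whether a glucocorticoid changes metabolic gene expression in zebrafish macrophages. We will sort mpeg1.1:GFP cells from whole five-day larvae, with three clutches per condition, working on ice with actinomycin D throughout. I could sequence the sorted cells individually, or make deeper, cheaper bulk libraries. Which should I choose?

Handling-induced transcription is the usual fear, but the cold and the actinomycin already limit that. I am less comfortable that a single signal decides identity across an entire body. Markers often extend to populations nobody originally examined, whose comings and goings then look like changes in the target. The bone dye calcein does this on the fish jaw, where it also stains skin spikes whose shedding imitates mineral loss.

If the drug alters the proportions of my green cells, bulk data could show macrophage "regulation" without any macrophage changing.

And the pool is mixed, even at five days. Metaphocytes, neutrophils, NK-like cells and dendritic-like cells make their own *mpeg1.1*, so neither GFP nor autofluorescence gates can define macrophages. Having no validated second reporter, I'll sequence single cells, identify macrophages by their wider profiles, and sum their counts within each biological replicate before comparing treatments.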